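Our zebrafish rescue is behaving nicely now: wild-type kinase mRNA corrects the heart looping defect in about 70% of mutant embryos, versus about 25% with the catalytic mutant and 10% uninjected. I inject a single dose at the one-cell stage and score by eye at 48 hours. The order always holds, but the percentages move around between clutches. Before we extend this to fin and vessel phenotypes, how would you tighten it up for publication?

Blind the scoring and treat clutch as your replicate. Split at least three clutches, preferably five, across all conditions, with about 30 mutants per group, genotyped after scoring. Image hearts ventrally at matched stages and measure looping angle. Plot each clutch, report deaths, and fit a mixed model with clutch as a random effect.

The 25% versus 10% needs explaining, since it could reflect noise, residual activity or scaffolding. Try three doses spanning about fourfold, calibrate drops in oil, and confirm equal protein by western. Add GFP mRNA controls and injected wild-type siblings to catch injection and overexpression effects. Fins or vessels may need less activity than looping, so before calling any rescue kinase-independent, measure substrate phosphorylation and repeat with a verified inactive allele if yours is partly active.

Injected mRNA largely fades by two to three days, so later fin or vessel phenotypes may need a Tol2 transgene.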